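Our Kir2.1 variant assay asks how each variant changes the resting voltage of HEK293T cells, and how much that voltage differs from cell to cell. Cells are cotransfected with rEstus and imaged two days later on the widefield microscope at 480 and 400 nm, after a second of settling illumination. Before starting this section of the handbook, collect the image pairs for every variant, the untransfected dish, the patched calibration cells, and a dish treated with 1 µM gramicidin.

1. Draw a band on the 480 nm image no wider than each cell's bright edge, and measure both channels there. An apparently empty interior may contain sensor that ignores membrane voltage and fluoresces strongly at 400 nm. Including a tenth more F400 can add roughly 10 mV of false depolarization, and the amount varies among cells.
2. Lay the band over the 400 nm image and erase portions beside internal spots. Subtracting the untransfected dish cannot remove this light, because those cells have no sensor.
3. Compute R = (band F480 − background480)/(band F400 − background400). Take care over background400, since that channel is weak.
4. Process the patched cells identically, with matching optics and pH, because whole-cell calibration absorbs only average contamination. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
5. Report V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging ratios near either plateau, where errors grow.
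6. Confirm that gramicidin-treated cells gather near 0 mV, and examine strongly positive ones for spots. The evidence for bands is qualitative, so also vary their width and tighten them if extra interior lowers R.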